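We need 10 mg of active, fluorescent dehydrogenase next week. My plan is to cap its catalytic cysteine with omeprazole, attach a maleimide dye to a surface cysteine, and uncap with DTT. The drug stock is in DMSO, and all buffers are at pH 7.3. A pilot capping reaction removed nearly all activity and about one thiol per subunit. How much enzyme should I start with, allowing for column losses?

Your yield depends mostly on whether that cap comes off, and it could be near zero. The familiar removable disulfide comes from acid-activated omeprazole. Drug kept neutral can attach through a bond that withstands DTT, tentatively between sulfur and benzimidazole carbon 2.

This is not established for every protein, so give your pilot 5 mM DTT for 15 minutes. Spin, desalt, remeasure protein, and compare thiols and specific activity with their capped values. If neither increases, change protecting reagents. Otherwise, divide 10 mg by the fraction reactivated and by your fractional column yield.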